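Read hastily, an HIV antibody that never reaches 50% inhibition seems inactive. Its curve may actually plateau at a lower, reproducible level, well above control antibodies. The cutoff hides real activity.

Similarly, a stringent microarray score seems to separate true DNA deletions from noise. Because it rewards length, it rejects genuine deletions covering few probes. Both criteria fail one kind of true case.

**Exercise**

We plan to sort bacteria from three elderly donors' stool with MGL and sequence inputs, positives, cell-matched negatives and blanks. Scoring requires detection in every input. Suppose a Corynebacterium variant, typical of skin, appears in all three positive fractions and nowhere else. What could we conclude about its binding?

**Solution**

The variant fails a fixed admission test, and such tests confuse being hard to measure with being negative. Input detection stands where the inhibition cutoff and array score stood. Scarcity, like a low plateau or short deletion, can cause failure despite a real effect. Deleting the variant could therefore lose a binder.

No relaxed threshold can rescue its score, however, because enrichment divides by input abundance. Leave it unscored. Its recurrence, with clean blanks and negatives, makes it a candidate whether it came from the gut or someone's hand.

Test it in pure culture alongside unstained and detection-antibody-only controls. If MGL staining falls with 100 mM GalNAc and with 10 mM EGTA, report a specific binder detected only after sorting. Claim residence only with independent evidence, such as qPCR on the original stool.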